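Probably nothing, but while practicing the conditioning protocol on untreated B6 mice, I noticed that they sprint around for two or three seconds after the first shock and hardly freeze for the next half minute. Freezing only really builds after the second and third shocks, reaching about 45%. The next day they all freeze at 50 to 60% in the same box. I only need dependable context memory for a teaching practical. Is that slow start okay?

Yes, that's completely normal. The sprint is the activity burst, an unconditioned response to the shock, and mice commonly stay active for a while afterward. Freezing then builds over successive shocks as they learn about the box. Reaching about 45% in training and 50 to 60% the next day is good, dependable context conditioning for B6 mice, so keep the protocol as it is.

For the practical, have students score the period before the first shock as a baseline, so they can see the rise for themselves. Keep the audience quiet or watching on a monitor, since a crowded room can alter freezing, and save a few of your practice videos for scoring exercises and as a backup.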